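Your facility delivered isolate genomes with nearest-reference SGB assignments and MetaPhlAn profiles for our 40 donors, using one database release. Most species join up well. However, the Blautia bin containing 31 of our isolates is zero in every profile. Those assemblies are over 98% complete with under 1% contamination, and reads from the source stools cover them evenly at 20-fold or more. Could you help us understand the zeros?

Most likely, your Blautia is being reported under another identifier. At 20-fold coverage it is well above the detection limit, so resequencing won't help. We would check these causes in order:

1. MetaPhlAn gives the bin a different label. It detects marker genes, whereas genome assignment uses whole-genome similarity, so the two can disagree for an entire bin, even within one release. It also merges some closely related SGBs under one number ending in "_group". Either way, missing matches become zeros.

2. The bin has no markers in the profiling database. If MetaPhlAn cannot detect your isolates under any label, their abundance is unknown and you will need whole-genome quantification.

3. The nearest reference is too distant. Below about 94 to 95% ANI, your isolates may represent another species. Use MetaPhlAn's label if it gives one. Otherwise they need their own reference.

Start by searching the original profiles for Blautia rows at the t__SGB level, looking for one that is abundant in the source stools but has no assigned isolate. To confirm, run real or simulated reads from a few isolates separately through MetaPhlAn with the same version, database and settings. If all return the same alternative SGB, rejoin all 31 on that exact label, keeping the original on record. If calls are mixed, profile every isolate. Little or no classification points to the other causes, which ANI will help separate.

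As a fallback, use CoverM or sylph with your isolates and other gut references, dereplicated at 95% ANI. Profile a few isolates from every other bin too, since a mismatch can also give them another bin's abundances.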